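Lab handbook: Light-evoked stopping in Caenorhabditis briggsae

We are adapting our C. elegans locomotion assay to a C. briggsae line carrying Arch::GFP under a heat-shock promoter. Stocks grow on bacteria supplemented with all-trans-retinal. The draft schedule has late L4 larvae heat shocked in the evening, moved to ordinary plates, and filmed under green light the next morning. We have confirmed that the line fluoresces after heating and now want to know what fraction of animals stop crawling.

1. Keep the larvae on retinal after heating, in darkness. In C. elegans, free retinal apparently runs short about 6 hours after withdrawal, while Arch needs about 12 hours to become fully effective. Feeding only beforehand gives essentially no paralysis.
2. Postpone any move to ordinary plates until 24 hours after induction. Loaded Arch keeps working for at least another day.
3. Feed glowing nonresponders retinal for 3 hours and retest, because existing protein can still load.
4. Pilot these times beside continuously fed and never-fed animals, since C. briggsae may differ.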